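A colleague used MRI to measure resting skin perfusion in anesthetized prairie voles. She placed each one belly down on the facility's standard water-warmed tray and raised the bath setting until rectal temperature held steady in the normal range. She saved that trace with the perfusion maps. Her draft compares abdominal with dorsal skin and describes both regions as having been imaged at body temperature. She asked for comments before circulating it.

The rectal trace cannot support that description. A tray replaces body-wide heat loss through a limited contact, which in mice can reach 44–47 °C with the back near 35 °C. Local heating itself raises skin perfusion. Because the gradient in voles is uncertain, she should recreate her settings and place fiber-optic probes, calibrated in the magnet, on the back and under the belly above the pipes, reporting each separately. If contact exceeds about 39 °C, she should repeat the comparison in an enclosure warmed to roughly core temperature.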